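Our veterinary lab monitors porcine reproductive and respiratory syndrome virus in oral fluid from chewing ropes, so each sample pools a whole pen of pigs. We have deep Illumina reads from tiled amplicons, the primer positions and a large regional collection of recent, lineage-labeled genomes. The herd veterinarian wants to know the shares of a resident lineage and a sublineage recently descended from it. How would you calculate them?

Most people would build one barcode for each lineage and deconvolve the allele frequencies. However, the viruses in those pens have accumulated mutations since their lineages arose. If resident genomes share some with the sublineage, the fit can misassign their abundance. More reads leave that mismatch intact, and bootstrapping only measures sampling noise around the biased answer.

Start instead by building a mutation-annotated tree from your full collection, retaining inferred ancestors and lineage labels. Check that it covers your sampling dates. Supply it to WEPP along with the reads, primer positions and reference genome. WEPP picks individual haplotypes supported by the reads, then fits their proportions by minimizing depth-weighted absolute errors in allele frequency. Add those proportions into two nonoverlapping lineage totals only at the end. Where haplotypes from both cannot be told apart, give one combined figure.

Inspect well-covered alleles that fit badly, since they may indicate missing variants or artifacts. Do not assume wastewater performance carries over, particularly as this virus recombines. Before reporting, simulate known mixtures of real field genomes and see whether you recover their shares.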